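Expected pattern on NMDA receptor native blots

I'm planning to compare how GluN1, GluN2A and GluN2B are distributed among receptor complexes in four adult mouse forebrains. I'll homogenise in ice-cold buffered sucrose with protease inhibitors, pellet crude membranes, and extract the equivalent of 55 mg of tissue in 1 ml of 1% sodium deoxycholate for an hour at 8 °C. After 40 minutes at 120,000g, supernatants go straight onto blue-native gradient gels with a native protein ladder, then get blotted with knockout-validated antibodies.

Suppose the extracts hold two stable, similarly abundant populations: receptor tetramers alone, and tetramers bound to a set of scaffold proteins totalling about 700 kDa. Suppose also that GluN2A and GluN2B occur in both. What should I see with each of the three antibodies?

I'll start with the masses. Two GluN1 and two GluN2 subunits come to roughly 550–600 kDa with glycans, so adding the scaffolds gives about 1.3 MDa. A suitable gradient gel should separate those easily. If I nevertheless got a misleading blot with a perfect ladder and specific antibodies, where would it have gone wrong?

My first suspect would be migration. Receptors carry detergent, lipid and Coomassie, which a soluble ladder doesn't account for. That could add a few hundred kilodaltons of apparent mass. However, both populations have the same membrane domain and should carry similar loads. To merge the bands or invent a second one, the load would have to differ between discrete populations by something like the mass of the receptor itself. With roughly 10 mg of detergent against a few milligrams of membrane lipid, I expect shifted, somewhat broad bands that remain distinct.

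My other suspect would be unseen loss of the larger complex before blotting. The spin will sediment it somewhat faster, but for a particle of roughly 25–30S, 40 minutes at 120,000g means travel of only about 7–8 mm. That could cost some of it in a short tube, as could less efficient transfer, but it should weaken the upper band rather than remove it. I would therefore treat the intensity ratio as approximate.

I expect all three antibodies to show the same two bands in all four forebrains: free tetramers at roughly 0.7–0.9 MDa apparent mass and scaffold-bound receptors at roughly 1.4–1.6 MDa. GluN1 should give broadly comparable signals in both, since every tetramer contains two copies. GluN2A and GluN2B should each appear at both positions, although their upper-to-lower ratios need not match, because those depend on how each subunit is shared between the populations.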